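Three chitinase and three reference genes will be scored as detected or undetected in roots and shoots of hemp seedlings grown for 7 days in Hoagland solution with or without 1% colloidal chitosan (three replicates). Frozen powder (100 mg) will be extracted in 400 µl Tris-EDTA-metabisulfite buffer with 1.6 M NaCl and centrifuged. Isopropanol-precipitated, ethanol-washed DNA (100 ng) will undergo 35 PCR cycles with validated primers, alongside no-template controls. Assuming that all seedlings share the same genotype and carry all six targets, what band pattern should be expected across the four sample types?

A root cell bathed in chitosan for seven days is likely to mount a defence response, which may include increased chitinase transcription, and shoot cells may respond more weakly. Neither gains or loses genes in doing so. Freezing stops this activity, and the molecule carried forward as PCR template is genomic DNA, which contains the same six targets in both organs under either treatment.

The DNA's most vulnerable moment comes when the powder thaws into buffer and it meets any chitosan clinging to the roots. Protonated chitosan binds DNA and could drag it into the pellet or accompany it into the PCR. However, chitosan's amines have a pKa near 6.5, so they are mostly uncharged at the usual Tris-EDTA pH of about 8, and 1.6 M NaCl screens much of the remaining attraction. The poorly soluble chitosan should therefore sediment with the debris while the DNA stays dissolved. Shoots have little direct contact with it in any case.

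The released DNA also meets nucleases and phenolics, which may be more abundant in elicited tissue. EDTA restrains the nucleases, metabisulfite limits phenolic oxidation, and precipitation and washing remove much of the salt and soluble contamination. Some loss of yield is tolerable because each reaction receives a fixed 100 ng, roughly 100,000 copies of the haploid hemp genome. With 35 cycles, erasing a band would require near-total template loss or severe inhibition, and neither is likely here.

All six genes should thus give bands of their expected sizes in treated and untreated roots and shoots, in all three replicates, with blank no-template controls. A missing band would point to a technical failure, especially if the reference bands also disappeared, and would justify retesting diluted template. The uniform pattern says nothing about chitinase induction, which would require an RNA measurement such as RT-qPCR.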